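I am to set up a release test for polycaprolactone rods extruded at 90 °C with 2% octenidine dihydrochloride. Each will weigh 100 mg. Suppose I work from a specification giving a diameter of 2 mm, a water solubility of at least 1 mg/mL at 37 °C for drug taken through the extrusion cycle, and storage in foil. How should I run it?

The drug gets heated on its way into the product. Processing can change how a substance dissolves, and a liquid chosen for the raw ingredient may then saturate early. Octenidine can become sparingly soluble at about 220 °C, possibly by losing HCl, so that water understates release and a surfactant medium is the better start.

For that to mislead me, the processed drug would have to approach saturation. My solubility figure already describes processed drug. Each rod holds 2 mg, so a threefold margin needs at most 6 mL.

Water will do. I'll shake each weighed rod in 20 mL at 37 °C and 100 rpm, sample over a week with replacement, and read at 280 nm against drug-free rods, correcting for the drug withdrawn.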